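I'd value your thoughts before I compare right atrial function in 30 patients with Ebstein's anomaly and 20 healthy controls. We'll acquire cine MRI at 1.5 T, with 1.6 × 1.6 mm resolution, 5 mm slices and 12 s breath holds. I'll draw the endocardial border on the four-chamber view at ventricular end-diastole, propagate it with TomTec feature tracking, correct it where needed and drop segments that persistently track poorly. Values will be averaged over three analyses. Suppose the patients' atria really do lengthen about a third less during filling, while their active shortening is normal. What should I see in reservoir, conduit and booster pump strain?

I'll start from how the three values are related. With ventricular end-diastole as the reference, the atrium begins near its shortest length. Reservoir strain is the peak lengthening, booster strain is the portion reversed by atrial contraction, and conduit strain is the remainder. If reservoir strain falls while booster strain holds, conduit strain must absorb the whole loss.

I do wonder how much the result depends on who draws and corrects the borders, since the right atrial wall is thin and averaging three analyses won't remove one reader's habits. However, a third of normal reservoir strain is roughly 12 to 15 percentage points, whereas reader differences are usually a few points and partly shared between groups. With 30 patients and 20 controls, that should widen the scatter without erasing or creating the difference. It matters more for booster strain, where a small change could be missed.

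The other thing I'd consider is where the atrium ends. In Ebstein's anomaly the septal leaflet is displaced towards the apex, so tracing to its insertion would include atrialised ventricle, which can shorten while the true atrium lengthens. That could lower strain appreciably, but the anatomical annulus can generally be identified at the atrioventricular groove, so using it consistently in both groups deals with the problem.

I would expect reservoir strain to be about a third lower in the patients, conduit strain to be lower by a larger proportion, and booster pump strain to be similar to controls. As a rough illustration, if controls have reservoir, conduit and booster strains of 45%, 30% and 15%, the patients would have about 30%, 15% and 15%. Active contraction would then account for a greater share of emptying without being any stronger. Your protocol should show this pattern, provided the patients are in sinus rhythm so that there is a booster phase to measure.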